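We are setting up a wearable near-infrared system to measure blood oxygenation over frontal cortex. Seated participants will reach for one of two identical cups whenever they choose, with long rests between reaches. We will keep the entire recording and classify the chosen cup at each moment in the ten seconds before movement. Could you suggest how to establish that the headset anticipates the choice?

The telling detail is that participants set the timing while your signal changes over seconds. A slow signal viewed backward from a self-timed reach can look predictive without being so.

Step through the whole recording once per second, using only earlier samples, including in your filters. Decode the next cup from each window and score held-out blocks. Pool the windows regardless of time remaining until the reach. Set that score beside your reach-aligned curve and a baseline that guesses from cup frequencies alone.

Why can looking backward create early accuracy? Imagine a drift-free random walk that triggers a choice only if it is at one of two ends when an independent gate opens. With sufficiently rare openings, its position forecasts nothing. Yet selecting actions forces the classes to opposite ends, and they stay apart backward in time for about as long as the walk remembers its position. Whether this explains much of an optical brain signal is unsettled.

Say the headset anticipates choices only if the once-per-second decoder beats the baseline. Failing that, report classification with no decision time.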